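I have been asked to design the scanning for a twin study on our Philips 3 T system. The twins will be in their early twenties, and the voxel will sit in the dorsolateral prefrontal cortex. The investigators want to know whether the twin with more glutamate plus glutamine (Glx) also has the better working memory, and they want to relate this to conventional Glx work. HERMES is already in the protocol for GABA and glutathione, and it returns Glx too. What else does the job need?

I should add short-echo-time PRESS in the same voxel and declare it our primary Glx measure. Sixty-four averages repeated every 2 seconds come to about two minutes per twin, with setup and a water reference on top.

Our whole question turns on who has more. In young people's cingulate and thalamus, scanned on Siemens 3 T and fitted with Osprey, HERMES does not reliably put individuals in the order that PRESS does, whether Glx comes from the sum or the GABA difference spectrum. If that happens here, the higher twin on one sequence could be the lower twin on the other. I couldn't calibrate that away, because a common scaling factor never reverses a pair.

That pattern isn't established for a Philips prefrontal voxel, and results are mixed across labs, so I need our own check. I'll calculate the Spearman correlation of each HERMES estimate with PRESS, with confidence intervals that respect the twin pairing. Convincingly strong agreement would support HERMES for ranking similar volunteers later. The protocol I send out today will contain both sequences.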